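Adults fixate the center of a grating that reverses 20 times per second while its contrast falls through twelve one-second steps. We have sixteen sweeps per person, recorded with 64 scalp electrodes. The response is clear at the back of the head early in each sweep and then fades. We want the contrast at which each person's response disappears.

The response to a central grating falls off steeply around Oz, whereas much of the posterior background is shared between neighbors. Write Oz = S + B and the mean of O1, O2, POz and Iz as kS + B, with response S, background B and k below one.

The whole-head mean contains little of B, so subtracting it leaves most of that noise. Subtracting the mean of these five electrodes instead gives an approximate Laplacian:

Oz′ = (S + B) − [(S + B) + 4(kS + B)]/5 = 0.8(1 − k)S.

The response shrinks, but B cancels. Including Oz contributes only the factor 0.8, which drops out of z = (amplitude − noise mean)/noise SD.

So repair bad channels, subtract the five-electrode mean, average trials per step, and score the 20 Hz Fourier amplitude against 13–18 and 22–27 Hz. Use the electrode with the highest mean z over the six strongest contrasts. Going downward, threshold is the last nonsignificant step with at least three of its four predecessors above 2.33.

Independent electrode noise does not cancel, and broad responses push k toward one, so check the gain against whole-head z-scores.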